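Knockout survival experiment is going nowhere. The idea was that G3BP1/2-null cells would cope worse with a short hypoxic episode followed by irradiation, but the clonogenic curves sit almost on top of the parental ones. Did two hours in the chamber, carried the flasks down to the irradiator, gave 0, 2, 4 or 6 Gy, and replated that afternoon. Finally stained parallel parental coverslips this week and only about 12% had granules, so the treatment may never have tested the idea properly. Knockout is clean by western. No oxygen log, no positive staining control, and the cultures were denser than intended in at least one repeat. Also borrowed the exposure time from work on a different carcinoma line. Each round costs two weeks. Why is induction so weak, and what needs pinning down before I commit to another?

Most likely the cells never got hypoxic enough for long enough. Medium can take hours to lose its oxygen, plastic releases more, and a leak would have gone unnoticed. Log the oxygen, aim for 0.1 to 0.2%, and use vented flasks with a shallow layer of medium equilibrated overnight.

Next, this line may need longer than the borrowed two hours, or may barely form granules under hypoxia alone. Granules can also dissolve within 15 to 30 minutes of reoxygenation, so you could be losing them before fixation and on the walk downstairs. Check your medium for sodium pyruvate too. It can prevent hypoxic granules in glioblastoma cells, though your line may differ. Poor staining is less likely but untested. Density probably adds variability, so seed by count for 50 to 60% confluence.

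One coverslip pilot should separate these in about three days. Fix parental cells after 2, 4, 8 and 16 hours, inside the chamber or immediately on opening, without reoxygenating the later samples. Give duplicates a mock trip to the irradiator. If your medium contains pyruvate, rinse and switch extra coverslips to pyruvate-free medium an hour beforehand, with and without 1 mM added back, each with an air control. Include air and arsenite controls (0.5 mM, 45 minutes) for both lines, and stain for TIA-1 or eIF3 as well as G3BP1 so you can score the knockout.

If arsenite fails in the parentals, sort out the staining. If granules vanish in transit, seal the flasks in the chamber and carry them in a gas-tight box. If pyruvate suppresses them, leave it out of every arm during treatment. If only arsenite works, try low-glucose, pyruvate-free medium with a matched air control, or switch to a line that responds.

I'd commit once two pilots show at least half the parental cells positive at the time of irradiation, with essentially none in the knockout. Then run both lines in air and hypoxia, normalise each to its own 0 Gy, and keep the replating delay constant. Severely hypoxic cells should be clearly more radioresistant, which gives you a built-in oxygen check. If the genotypes still overlap then, you have a meaningful negative.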